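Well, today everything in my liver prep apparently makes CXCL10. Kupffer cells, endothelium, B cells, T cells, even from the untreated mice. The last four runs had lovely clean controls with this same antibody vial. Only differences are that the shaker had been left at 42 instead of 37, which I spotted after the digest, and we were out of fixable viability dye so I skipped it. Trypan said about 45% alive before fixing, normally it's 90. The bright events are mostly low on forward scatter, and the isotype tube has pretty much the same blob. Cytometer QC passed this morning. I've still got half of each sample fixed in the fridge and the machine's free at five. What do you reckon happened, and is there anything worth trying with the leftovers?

I reckon the 42°C digest killed about half your cells, and they're soaking up antibody. Low forward scatter, the same blob in the isotype and 45% viability all point that way, so I wouldn't blame the vial or believe the CXCL10.

The leftovers are worth a quick look at five, but only for troubleshooting:

- Run one untreated and one treated sample with isotype and unstained controls, using Fc block and an extra wash.
- Gate out the low forward scatter events and doublets, then compare with a previous good run. If the blob disappears from both the isotype and untreated sample, that supports dead cells.
- Don't add viability dye now, because it can't reliably tell you which cells were dead before fixation. DAPI can help exclude debris without nuclei, but that's all.

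Even if the plots tidy up, keep these samples out of your dataset. Scatter won't remove every dead cell, and the survivors were heat stressed and probably aren't representative.

For the repeat, check the shaker with a thermometer, wait until you have fixable dye, and look for at least 80% viability before staining. If you saved any undigested liver, CXCL10 qPCR or staining sections could still get you an answer from these mice.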